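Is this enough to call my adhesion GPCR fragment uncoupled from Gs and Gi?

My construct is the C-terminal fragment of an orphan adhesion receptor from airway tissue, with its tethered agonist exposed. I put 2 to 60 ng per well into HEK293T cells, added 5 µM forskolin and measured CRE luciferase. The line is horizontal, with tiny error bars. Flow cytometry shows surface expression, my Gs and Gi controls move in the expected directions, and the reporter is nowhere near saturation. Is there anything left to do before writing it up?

Yes, because a fragment that activates both proteins could give exactly that line. Gs pushes cyclase up, Gi pulls it down, and each extra nanogram feeds both. Your controls show that either effect is detectable alone, while headroom only excludes a ceiling. For now you have shown no net change under one condition.

The most informative changes are to vary forskolin and to take away each pathway in turn.

Start with a forskolin dose-response in each line you will use. Then rerun your DNA series with none, a submaximal dose and a high dose, trying 0, 5 and 50 µM first. Plot fragment luminescence over vector luminescence from the same line, treatment and total DNA. Quiet cyclase makes stimulation easier to see, and strongly driven cyclase makes inhibition easier to see. Values above one without forskolin and below one at 50 µM would suggest dual coupling. Support for that pattern is still narrow, so test the explanation directly.

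At the submaximal dose, add pertussis toxin to both fragment and vector wells. If the fold response moves up, that supports Gi/o. If it now climbs above one with increasing DNA, that points to Gs. The treatment leaves Gz working.

Then run Gαs/olf knockout cells beside their parent line. Disappearing stimulation implicates Gs, and newly visible inhibition implicates Gi. Be prepared for a much weaker forskolin response, which you can rescue with a C-terminally truncated Gαs that supports cyclase but cannot engage receptors. Carry your constitutive controls through both manipulations.

Confirm any coupling with a dissociation BRET sensor, looking for a drop in acceptor/donor ratio. Also delete the first three tethered-agonist residues and see whether activity vanishes at similar surface expression, including with Gi blocked.

If nothing moves anywhere and the controls behave, write "no detectable constitutive Gs or Gi activity." That leaves Gq, G12/13, ligand responses and native airway signaling open.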